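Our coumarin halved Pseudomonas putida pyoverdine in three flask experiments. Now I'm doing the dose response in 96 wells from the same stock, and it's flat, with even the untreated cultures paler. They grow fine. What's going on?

Your wells are probably short of oxygen. Poor aeration can suppress pyoverdine while growth looks fine, leaving little for the coumarin to reduce, so a flat plate doesn't overturn your flask result.

Using one batch of medium, compare vehicle and your proven dose in flasks, your current wells, and 75 to 100 µL wells shaken fast (about 800 rpm, 3 mm orbit) under a breathable seal, with humidity. If color and inhibition return, keep those settings. If only color returns, the coumarin may be dispersing poorly or sticking to plastic.

If the wells stay pale, suspect trace iron, especially if the medium or plasticware changed. A pale flask too implicates the medium, so remake it. Also add coumarin to untreated supernatant, since many coumarins fluoresce or absorb enough to mask a drop. Compare equal volumes, because shallow liquid always looks paler.

Failing that, run the doses in small flasks filled to one-tenth (5 mL in 50 mL, about 180 rpm) and use plates only for reading.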